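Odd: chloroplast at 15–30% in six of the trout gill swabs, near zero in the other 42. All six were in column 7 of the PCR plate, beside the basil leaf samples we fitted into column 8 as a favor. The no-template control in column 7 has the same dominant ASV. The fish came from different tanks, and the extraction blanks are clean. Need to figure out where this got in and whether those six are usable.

This is almost certainly basil carryover from column 8 at the PCR plate stage. The column 7 no-template control has the same ASV and never went through extraction, and the clean extraction blanks and different tanks point the same way. I'll confirm that the ASV matches the basil's exactly, then narrow down the route.

- My best bet is template transfer during setup, through a splash or reused multichannel tips. A band or measurable yield in the control after the first PCR would support that. If each swab carries ASVs peculiar to the basil in its own row, tips are the likely culprit.
- Next is amplicon transfer during unsealing, cleanup or indexing. That would fit a control that was blank after the first PCR but produced a library later. Spinning plates before peeling seals and changing tips at every transfer should prevent it.
- Index cross-contamination is less likely, but worth checking if column 7 shares an index primer. If other runs using that stock show stray reads, I'll replace it.

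The six extracts should be fine, but I shouldn't use these libraries as they stand. Filtering chloroplast would leave behind any basil bacteria that came with it, which could distort richness and rare taxa in low-biomass gill samples.

The cleanest fix is to reamplify the six from the original extract tubes, with fresh reagents and indexes, a no-template control and two unaffected gill extracts to check for a run effect. I'll include anything else that was in column 7, and check column 9 if it was used. If chloroplast comes back, the extracts themselves were contaminated.

If resequencing isn't possible, I can estimate the damage from the basil's ratio of bacterial to chloroplast reads. At 5:95, for example, only about 1 to 2% of the remaining gill reads would be basil bacteria. At that level I'd keep the six, flagged, and run the analysis with and without them. If it's much higher, I'll use the other 42. Future favors get their own plate.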